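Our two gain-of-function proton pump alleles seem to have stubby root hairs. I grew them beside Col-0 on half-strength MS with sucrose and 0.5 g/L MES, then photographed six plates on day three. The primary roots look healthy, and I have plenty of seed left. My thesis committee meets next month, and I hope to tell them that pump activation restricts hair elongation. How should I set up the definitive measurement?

A quick conclusion from those photographs could blame the pump for an effect of acidified agar. Your mutants export more protons than 0.5 g/L MES can absorb, and even Col-0 makes short hairs at pH 5.0. With stronger buffering, your alleles may have the longer hairs.

The essential change is to repeat all three genotypes on 10 mM MES alongside your present medium. Per litre, use 2.165 g MS salts, 10 g sucrose and 2.13 g MES monohydrate, less any MES supplied with the salts. Set the pH to 5.7 with KOH, top up, add 8 g agar and autoclave. Record the KOH used for each medium and consider balancing the difference with a potassium salt, because activated lines tolerate high potassium poorly. Also sow Col-0 at pH 5.7, 5.3 and 5.0 to measure shortening by acid alone.

Image every plate on day three and trace several hundred hairs per genotype and medium. Average by plate, then fit length against genotype, buffer and their interaction. For each allele, report its difference from Col-0 on both media. If a negative difference becomes zero or positive at 10 mM, acidification of the medium is the likely cause.

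Should microscope time allow, film about ten hairs per genotype to completion, allowing eight to ten hours. This separates slow growth from early arrest.

Next, lay spare seedlings on weakly buffered agar containing 0.006% bromocresol purple at pH 6.5. Yellowing, which appears near pH 5.2, confirms acid release. Since 10 mM is a working value, test more MES if those plates also acidify, provided Col-0 stays healthy.

Keep your claim to hairs, as primary and lateral roots can grow longer on standard medium. Nor should you claim wall loosening, because acidity might act directly or by improving nutrient uptake.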